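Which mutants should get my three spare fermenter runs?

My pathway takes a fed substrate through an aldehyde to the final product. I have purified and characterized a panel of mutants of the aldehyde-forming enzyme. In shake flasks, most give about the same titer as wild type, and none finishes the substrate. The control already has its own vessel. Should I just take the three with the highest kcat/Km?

That could miss your best strain. At fermenter flux, a fast enzyme can flood cells with aldehyde and stall conversion, so unused substrate doesn't prove you need speed. Flasks may never expose this.

Among mutants with healthy growth and titers near wild type, estimate activity as kcat × S/(Km + S) across plausible substrate levels S. Pick the top producer, the very slowest, and one covering the largest remaining activity gap. Include the slow one even if it leaves more substrate. Evidence that it will win is slim, so compare growth and conversion over time and replicate any advantage.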